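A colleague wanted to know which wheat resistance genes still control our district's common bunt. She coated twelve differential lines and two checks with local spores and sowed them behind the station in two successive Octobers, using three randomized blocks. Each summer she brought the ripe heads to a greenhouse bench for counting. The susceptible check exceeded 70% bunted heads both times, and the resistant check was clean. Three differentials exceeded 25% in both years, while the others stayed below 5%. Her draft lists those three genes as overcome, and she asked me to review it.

Her conclusion stands. The 10% cutoff becomes unreliable when inoculated seedlings spend many weeks in constant artificial cold and then grow indoors, because some genes that protect a crop outside can fail under that treatment. Her plants were sown outside in October and ripened there. The greenhouse was only a place to count heads whose fate was already settled, so the ordinary reading applies.

I would finish the report with the usual steps.

1. Record the inoculation and sowing details against the standard of about 0.75 g of spores per 100 g of seed and soil at 5–10 °C.
2. Document the replication. The test calls for at least two randomized blocks, roughly 140 plants per plot and two seasons. She has enough blocks and seasons, and should list her plant numbers.
3. Calculate incidence as 100 × bunted heads / total heads, counting a head as bunted if even one spikelet is affected. Show each year separately.
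4. Examine the checks. A susceptible check below about 50% would cast doubt on the passes, since plants might simply have escaped infection. Hers was comfortably higher, and the resistant check behaved properly.
5. Call a gene overcome when its line repeatedly exceeds 10%, and keep it when the line stays at or below 10%. This gives three genes overcome and nine effective.
6. Send borderline or conflicting lines back to the field. She has none, so no extra season is needed.

The report should name the spore collection, because the verdicts apply only to that inoculum. Pooled spores can conceal a rare virulent race, and dwarf bunt or bunt from another district would need its own test. With those routine details added, she can circulate the list as she drafted it.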